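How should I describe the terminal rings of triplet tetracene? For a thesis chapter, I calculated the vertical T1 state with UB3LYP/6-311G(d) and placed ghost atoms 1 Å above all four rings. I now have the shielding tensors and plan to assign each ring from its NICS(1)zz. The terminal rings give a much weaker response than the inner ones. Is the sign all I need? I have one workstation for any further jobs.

For a weak response, the sign is not enough. UB3LYP tends to overstate triplet antiaromaticity in short acenes by about 10–30 ppm relative to CASSCF with all valence π orbitals active, even when spin contamination is negligible. A nonaromatic ring can therefore come out positive.

CASSCF-GIAO would be the first choice, but tetracene needs eighteen electrons in eighteen orbitals, which is probably beyond your workstation. Run UHF-GIAO instead, leaving the coordinates, probes and basis untouched. It usually errs toward the aromatic side. From both outputs, take NICS(1)zz = −σzz, using the orbital shielding with z perpendicular to the molecule.

If both methods give a ring the same label, use it. If they give modest values on opposite sides of zero, write "probably nonaromatic" and list both, without treating them as strict limits. Isotropic NICS(0) and NICS(1) near zero would support that reading.

Please do not just subtract an offset. The bias is poorly characterized beyond the smallest acenes and may be smaller in tetracene, so the second calculation is your check on method sensitivity.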